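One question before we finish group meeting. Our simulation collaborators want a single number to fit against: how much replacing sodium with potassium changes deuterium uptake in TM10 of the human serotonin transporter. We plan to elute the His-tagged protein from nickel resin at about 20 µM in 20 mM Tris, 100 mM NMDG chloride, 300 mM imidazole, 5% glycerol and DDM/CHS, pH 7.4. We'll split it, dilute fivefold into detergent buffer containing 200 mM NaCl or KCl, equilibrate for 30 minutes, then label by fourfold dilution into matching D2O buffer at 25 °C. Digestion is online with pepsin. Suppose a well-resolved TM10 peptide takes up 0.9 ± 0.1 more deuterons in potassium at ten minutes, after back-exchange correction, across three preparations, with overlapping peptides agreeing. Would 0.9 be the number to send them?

A difference of 0.9 ± 0.1 across three preparations is well clear of noise, and agreement among overlapping peptides makes misassignment unlikely. The salts are matched in concentration, so ionic strength and chloride should not explain it either. What remains is whether the samples represent the sodium and potassium states that will be simulated.

The protein is diluted without buffer exchange. Sodium or potassium is 160 mM during equilibration and 190 mM during labeling. NMDG falls to 20 and then 5 mM, which is of little concern for a bulky, conventionally inert substitute, and glycerol ends at a negligible 0.25%. Imidazole, however, is still 60 mM during equilibration and 15 mM during labeling, against 1 µM transporter in the final mixture.

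With a typical pKa near 7, several millimolar of that is imidazolium. This looks small beside 190 mM alkali cation, but it need not compete for the ion sites. It is an aromatic cation, and the transporter has a central pocket for an aromatic amine, lined partly by TM10. An apparent dissociation constant of 15 mM for total imidazole would give half occupancy, and keeping occupancy below 10% would require one above about 135 mM. Nothing stated excludes such weak binding.

Equal imidazole in both arms does not ensure cancellation. Sodium favors outward-facing conformations and potassium more inward-facing ones, so a ligand preferring either could shrink or enlarge the difference. Every preparation and overlapping peptide would reproduce that bias. Binding is only a risk here, but it bears directly on a magnitude that will become a fitting target, and removing it takes one short column step.

The labeling mixture is also at most 75% D2O. A fully deuterated control prepared at the same fraction can account for that, but if the correction covered only label loss, 0.9 corresponds to about 1.2 in pure D2O.

The 0.9 should not be sent as it stands. It is very likely real in this mixture, but its value without imidazole is undetermined. Exchange the eluate into imidazole-free NMDG detergent buffer before splitting it, and send the difference measured on that material, specified as ten-minute uptake for that peptide normalized to 100% D2O.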